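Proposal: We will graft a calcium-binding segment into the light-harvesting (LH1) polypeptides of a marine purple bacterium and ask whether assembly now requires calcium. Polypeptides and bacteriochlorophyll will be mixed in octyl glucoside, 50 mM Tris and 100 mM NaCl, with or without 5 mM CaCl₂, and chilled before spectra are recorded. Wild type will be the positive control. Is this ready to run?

Review: Every tube contains the same generous dose of salt. An ingredient that far outnumbers the reactants can hold back a process through weak effects, and nobody notices because it never varies. In neurons deprived of chloride, for example, vesicles can seem unable to finish acidifying, yet they finish when the buffer is diluted, probably because less of it soaks up protons.

Your NaCl could likewise erase weak calcium-free assembly and make a helpful ion look essential. An engineered LH1 can lose all such assembly at an ionic strength near 0.06 M, for unknown reasons, while wild type tolerates twice that. For your species this is only a suspicion, but your control cannot dismiss it.

Please start at or below about 0.02 M, using 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL and no NaCl. Compare samples with and without calcium, then repeat with increasing salt. If calcium-free complexes form anywhere in that series, calcium is not essential.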